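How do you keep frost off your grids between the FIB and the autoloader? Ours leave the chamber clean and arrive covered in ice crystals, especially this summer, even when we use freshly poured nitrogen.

The likeliest source is ice in the transfer nitrogen, since even a fresh pour collects frost within minutes in humid air. Use warm, thoroughly dried dewars, fill just before use, keep lids on and replace anything cloudy. Wear a mask, swap to dry tools each time, and keep grid boxes closed and submerged.

Unload the shuttle and load the cassette in your driest room, ideally below 30% relative humidity. If a dehumidifier can't manage that, use a nitrogen-purged glove bag or box, with room oxygen monitoring.

To find the offending step, load one clean test grid directly and send another through the whole route. If both frost, dry out the loading station and NanoCab. Avoid pouring the last of the nitrogen, too, because ice collects at the bottom.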